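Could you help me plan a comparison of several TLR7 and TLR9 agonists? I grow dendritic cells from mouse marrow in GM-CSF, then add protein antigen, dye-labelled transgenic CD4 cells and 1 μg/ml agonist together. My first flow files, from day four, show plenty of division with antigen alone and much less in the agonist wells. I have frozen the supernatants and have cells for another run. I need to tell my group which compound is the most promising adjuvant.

These agonists make GM-CSF dendritic cells release two suppressors of T cell proliferation, nitric oxide and prostaglandin E2 (PGE2). Poor division can therefore conceal strong stimulation. An NO synthase inhibitor by itself will recover very little, because PGE2 remains.

Start by testing your supernatants for nitrite with the Griess assay and for PGE2 by ELISA. Then plate vehicle and every agonist, with and without antigen, under four treatments: solvent, 40 μM L-NMMA, 10 μM indomethacin to block cyclooxygenase, and the two drugs together. Add them at setup. On day four, record dye dilution, live counts and CD4 death. If rescue is partial, titrate the drugs against the remaining mediators.

Express each response as a ratio to antigen alone under the same treatment, because the drugs lift that baseline too.

Give your group both the rescued response and the untreated suppression. The best rescued compound may lose in vivo to one that induces less nitric oxide, PGE2 and suppression. Support for that predictor is limited, so compare expansion in immunised mice, without inhibitors, around day eleven.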